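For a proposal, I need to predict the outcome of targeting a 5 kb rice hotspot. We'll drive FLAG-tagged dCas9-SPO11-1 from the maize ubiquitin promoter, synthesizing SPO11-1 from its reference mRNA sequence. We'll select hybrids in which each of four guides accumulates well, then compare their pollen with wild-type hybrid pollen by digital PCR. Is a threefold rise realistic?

Uneven guide expression is the familiar hazard, but your selection covers it.

Your synthesis order, however, equates a gene with its reference transcript. That record omits introns and any other splice forms, and a transgene built from it can lose functions that depend on them.

For rice SPO11-1 those explanations remain tentative, but a cDNA fusion under this promoter can do no better than dCas9 alone at rescuing sterility. I'd predict a ratio near one, which you might misread as a hotspot already at its limit.

Write the intron-containing genomic fusion into the proposal. Not all labs get the same results, so make complementation your first milestone: regenerate homozygous mutants from a spo11-1 heterozygote's seed callus, and look for near-normal seed set, sterile dCas9-only controls and uncleaved fusion in anthers. Threefold then becomes possible, though the support is slim.

Your assay could still understate it. If false recombinants equal the true baseline, as they can here, a real tripling reads as a doubling. Include mixed pollen from both parents in every run, subtract its rate from each hybrid's, and report both corrected and uncorrected ratios.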